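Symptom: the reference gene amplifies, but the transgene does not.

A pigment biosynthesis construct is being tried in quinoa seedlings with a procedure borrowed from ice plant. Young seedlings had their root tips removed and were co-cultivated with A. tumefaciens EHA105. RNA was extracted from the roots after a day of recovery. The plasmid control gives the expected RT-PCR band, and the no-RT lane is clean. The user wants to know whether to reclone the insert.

**Possible cause.** The sampled organ may not express the transgene. In young ice plant seedlings, removing the root tip makes transformation more frequent, yet EHA105 gives expression chiefly in cotyledons and no visible GUS staining in roots. Cotyledons are the tissue to harvest in that species. The wound is therefore an unreliable guide, but the evidence is narrow and quinoa needs its own map.

**Remedy.** Postpone recloning and take these steps.

1. Repeat the infection with a parallel batch receiving intron-containing GUS, using the same strain and promoter. The intron prevents bacteria from producing the stain.
2. Stain those seedlings whole at harvest time, and score cotyledons, hypocotyls and roots separately.
3. Meanwhile, blot and freeze each organ from the test seedlings separately, since mixing them probably dilutes the signal.
4. Extract the organ that stains most reliably, expecting cotyledons if quinoa behaves like ice plant. Repeat the RT-PCR with the same controls.

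If nothing stains, investigate delivery, including seedling age. Suspect the construct once an organ that stains well still yields no transgene band.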